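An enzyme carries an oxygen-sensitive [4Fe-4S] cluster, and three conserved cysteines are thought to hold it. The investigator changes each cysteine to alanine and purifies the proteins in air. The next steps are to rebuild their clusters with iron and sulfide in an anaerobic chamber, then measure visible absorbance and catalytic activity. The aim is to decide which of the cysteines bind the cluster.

Data from such an experiment reflect two different environments. Freshly purified protein shows how much cluster a site acquired in cells and kept in air. Reconstituted protein shows what it can bind with excess iron and sulfide and no oxygen. These generous conditions can probably fill even a weakened site, so a variant missing a true ligand may regain nearly normal absorbance and about two-thirds of normal activity. Judged at that stage alone, the ligand could be wrongly dismissed.

1. Make all three single variants, all three doubles and the triple. Treat the triple as the candidate cluster-free control.
2. Record spectra immediately after purification, with matched air exposure. Estimate relative occupancy as (A410/A280 of variant)/(A410/A280 of wild type). This is the measurement most likely to expose a single variant's spectral defect, which may be a loss of about half.
3. Reconstitute every protein identically, desalt, and repeat the spectra at matched concentrations. Include the triple to measure nonspecific absorbance.
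4. Assay equal amounts of protein and plot the results on one axis, with enough replicates to resolve a 30% decrease. Load more variant only if a pilot gives little signal.
5. Vary enzyme amount and reaction time, since a nonlinear coupled assay can compress differences.
6. Replace any nearby cysteine, both alone and together with the neighboring ligand. A sharp additional loss suggests that it can stand in for that ligand.
7. Check that the multiple variants are folded, and confirm cluster type by iron and sulfide analysis and EPR.

The assignment is supported by low occupancy before reconstitution and a progressive loss from singles to doubles to the triple. Evidence for this tolerance is limited, and one substitution does inactivate many iron-sulfur enzymes, so let the full series show how yours behaves. Activity after reconstitution does not establish function in cells.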